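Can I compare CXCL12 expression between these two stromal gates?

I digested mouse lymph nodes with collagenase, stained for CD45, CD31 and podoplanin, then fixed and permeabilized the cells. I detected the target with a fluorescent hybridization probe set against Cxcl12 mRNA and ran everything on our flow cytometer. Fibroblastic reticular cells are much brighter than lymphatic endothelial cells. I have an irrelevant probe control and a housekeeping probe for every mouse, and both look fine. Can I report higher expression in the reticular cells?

Best answer: Yes, the ordinary comparison is appropriate.

CXCL12 flow data become misleading when an antibody is used to detect the protein in permeabilized cells. Secreted CXCL12 sticks to receptors and heparan sulfate, so the antibody also lights up cells that picked it up from their neighbors. Neither brefeldin A nor an isotype control resolves that, and such experiments need a surface-only stain and transcript data for each subset.

Your probes, however, detect mRNA. Chemokine sitting on a cell's membrane contributes nothing to that signal, so you have no reason to add a surface aliquot or subtract a surface component.

Gate single cells as usual, excluding dead cells and debris. Within each population, subtract the irrelevant probe's median intensity from the Cxcl12 median, and use the housekeeping signal to confirm that hybridization worked. Then compare the populations as paired measurements, with the mouse as the replicate. If the difference holds across animals, report that reticular cells express more Cxcl12 mRNA than lymphatic endothelial cells.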